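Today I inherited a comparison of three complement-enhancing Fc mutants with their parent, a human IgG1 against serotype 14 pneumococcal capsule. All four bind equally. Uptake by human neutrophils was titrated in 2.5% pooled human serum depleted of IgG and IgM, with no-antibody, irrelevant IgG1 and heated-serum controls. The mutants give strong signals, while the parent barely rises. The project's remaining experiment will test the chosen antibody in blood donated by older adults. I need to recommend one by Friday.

Can I take that weak parent curve at face value? I would hesitate if we were choosing antibodies for mouse protection. A wild-type IgG1 can be much more active with mouse complement, so human serum alone can overstate the lead a mutant will have in those animals. That job would call for a parallel screen in 2.5% serum from the recipient strain, with its own heated control.

But our chosen antibody is going into human blood. The complement in the screen already comes from the species that matters, and mouse serum would answer a question nobody here is asking. I will go ahead with the human curves.

I will check that heating removed the enhanced uptake and confirm internalization by confocal microscopy. Then I will divide the parent concentration by each mutant's concentration at equal mean fluorescence, giving a lower bound wherever the parent falls short. I will confirm the leaders in 5% normal human serum, which contains natural antibodies, and recommend the one that performs best there.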